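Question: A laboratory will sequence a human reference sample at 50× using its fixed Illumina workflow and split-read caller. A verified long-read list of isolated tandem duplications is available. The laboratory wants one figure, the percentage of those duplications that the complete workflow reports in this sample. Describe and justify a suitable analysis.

Model answer: The analysis counts absences after a mixture has been copied and read, and uneven recovery can make real sequences disappear. Indeed, most unsupported duplications have distinguishable junctions that few correct reads cross, probably owing to poor sequencing. Explaining the misses would therefore require measuring both junction distinctiveness and error-free coverage on accurate alleles.

The requested figure, though, concerns the complete workflow. A duplication lost in sequencing is just as missed as one whose junction matches the reference, so separating them changes neither numerator nor denominator.

Use an ordinary benchmark comparison. Match calls to the verified list by type, position and size, with stated tolerances, and report the matched duplications as a percentage of all those listed.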